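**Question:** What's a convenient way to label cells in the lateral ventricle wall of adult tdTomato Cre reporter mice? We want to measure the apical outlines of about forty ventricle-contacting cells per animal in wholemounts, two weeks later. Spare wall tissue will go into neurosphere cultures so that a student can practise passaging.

**Best answer:** Labelling followed by sphere culture raises a question of coverage, because cells that a method misses can supply all the growth. Electroporation from the adult ventricle marks mainly the ependymal layer and yields virtually no labelled spheres, probably because of the route. Anyone needing those should induce GFAP-CreERT2 with tamoxifen.

That gap only matters if your result depends on the sphere founders carrying the label. Your measurements come from surface cells, and your student can practise perfectly well on unlabelled spheres.

So use ordinary electroporation. Inject a GFAP-Cre plasmid into the lateral ventricle and apply your standard adult pulses. Expect roughly five hundred labelled cells, most at the surface, and prepare your wholemounts at two weeks.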